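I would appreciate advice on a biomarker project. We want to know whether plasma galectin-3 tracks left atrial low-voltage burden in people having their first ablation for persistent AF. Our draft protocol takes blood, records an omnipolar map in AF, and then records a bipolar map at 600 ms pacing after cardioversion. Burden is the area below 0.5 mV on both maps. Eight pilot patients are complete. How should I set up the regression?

Repair the burden variable first. It omits tissue whose voltage falls only at high rates, and that accounts for the great majority of AF zones that disappear during slow pacing. A patient with extensive rate-dependent abnormality could score as nearly healthy.

Before ablation, follow the 600 ms map with one at 250 ms, preserving the pacing site, catheter, settings and density. Require 1:1 capture and pause for hypotension. Analyse anyone who needs slower pacing separately.

Match points within 3 mm and retain your cutoff. Score each AF zone as fixed if it persists at 600 ms, functional if it returns only at 250 ms, or unconfirmed if neither map shows it. Zones that disappeared in your pilot patients remain indeterminate.

Next, express fixed and functional areas as percentages of the atrial surface. Regress each, and their sum, on galectin-3 with prespecified covariates such as age and kidney function. Repeat under stricter and looser zone-overlap rules. Describe any association as one with reproducible low voltage, because these maps cannot establish fibrosis.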